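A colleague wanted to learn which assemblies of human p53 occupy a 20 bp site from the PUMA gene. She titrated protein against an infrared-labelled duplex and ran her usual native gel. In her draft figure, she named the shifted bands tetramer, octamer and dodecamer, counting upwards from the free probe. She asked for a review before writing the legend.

Counting up native bands is customary, but their mobility mixes charge, shape and mass, so these names are guesses. A separate crosslinked protein ladder would not settle matters, because p53 forms ladders without DNA.

She should follow the DNA itself through an SDS gel. That sounds futile given glutaraldehyde's weak reactivity towards duplexes, yet mildly fixed p53 retains a short probe. Each band can then report both its size and its cargo. I recommend these steps.

1. Put a second infrared dye on a nonspecific duplex, so that it can compete with the PUMA site in one lane.
2. Test fresh glutaraldehyde from 0.01% to 0.5% and take a low dose that captures the tetramer. For p53, 0.025% is suitable, while excess distorts migration.
3. Incubate up to 2.5 µg protein with up to 250 ng DNA in 50 µl at 25°C for 15 minutes, then fix for 20 minutes. Include protein alone and a binding-defective mutant, which should oligomerize without picking up dye.
4. Add SDS sample buffer. Leave out heating unless she has confirmed that retention survives it.
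5. Run a 4–12% MOPS SDS gel at 4°C and 150 V for about 3.5 hours, until the 50 kDa marker is three-quarters down.
6. Scan both dyes, stain the protein and superimpose the images.

She should expect dye near 260 kDa and at intervals of 200–250 kDa above that. A good site gives single, double and triple tetramer signals of roughly 1 : 0.6 : 0.3. Nonspecific DNA also marks the first of these, so any claim of specificity must rest on competition and the higher bands.

Her legend should claim neither affinities nor covalent attachment, since the extent and mechanism of retention are unknown. Co-migration also leaves exact stoichiometry and geometry open. Her native gel remains a useful cross-check, with electron microscopy if needed.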